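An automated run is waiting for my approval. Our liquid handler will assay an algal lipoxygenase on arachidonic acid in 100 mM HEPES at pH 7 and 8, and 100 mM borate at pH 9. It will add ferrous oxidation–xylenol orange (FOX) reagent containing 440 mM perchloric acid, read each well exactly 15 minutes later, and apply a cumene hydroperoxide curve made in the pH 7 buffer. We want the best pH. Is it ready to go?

Uneven colour development across the plate would be most people's worry, but every well gets the same 15 minutes.

What the programme doesn't equalise is the liquid that each sample arrives in, and it calibrates in only one of the three. When a method's responsiveness depends on that liquid, the very act of changing conditions changes the measuring scale. A robot will reproduce the resulting error beautifully.

I know that FOX can behave this way. With this much acid, cumene hydroperoxide still gives around twice the signal in Tris–HCl at pH 10 as at pH 8, and smaller upward trends occur in citrate and Bis–Tris. Since the cause is unknown, I can't predict HEPES or borate from those. I suspect that the higher pH values could be overrated, but the error might go either way or be negligible. As things stand, I couldn't tell the enzyme's best condition from the reagent's.

I won't approve it until each buffer at each pH has its own calibration. I'll add three standard series with blanks, drawn from the same reservoirs as the reaction buffers, at 30 µL per 150 µL of reagent. The script must fit each linear region separately, subtract the appropriate no-enzyme control and use the matching slope. I'll also include a known amount of arachidonic hydroperoxide in each buffer. It should read somewhat low against cumene standards, but by the same proportion in all three. If it doesn't, I'll make the three curves with the product itself.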